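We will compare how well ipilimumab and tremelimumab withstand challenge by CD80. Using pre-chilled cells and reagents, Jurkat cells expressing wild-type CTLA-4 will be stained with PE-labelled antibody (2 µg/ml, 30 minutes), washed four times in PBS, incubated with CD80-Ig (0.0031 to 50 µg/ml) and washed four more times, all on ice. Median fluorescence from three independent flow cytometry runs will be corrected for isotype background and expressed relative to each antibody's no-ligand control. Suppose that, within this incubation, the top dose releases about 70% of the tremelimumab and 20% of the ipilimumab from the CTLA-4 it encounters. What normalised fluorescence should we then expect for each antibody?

At 50 µg/ml CD80-Ig, we expect normalised fluorescence of about 0.30 for tremelimumab and 0.80 for ipilimumab, with each no-ligand control set to 1. Both curves should start near 1 at the lowest doses, with tremelimumab falling further as ligand increases.

These values follow because, after isotype subtraction, PE fluorescence is approximately proportional to the antibody left on the cells, and the final washes remove what has been released. Dividing by each antibody's own control cancels differences in labelling brightness and initial binding. It also accounts for spontaneous dissociation, since the controls go through the same incubation and washes.

CTLA-4 is rapidly endocytosed at 37°C, so could some antibody move inside the cells, escape CD80-Ig and appear resistant? That would require appreciable membrane trafficking after the antibody is added. Here the cells and reagents are pre-chilled, and staining, challenge and washes all take place on ice, where endocytosis is effectively stopped. CTLA-4 already inside the cells remains unstained because antibody cannot cross the intact membrane. The measured signal therefore comes from surface antibody that the ligand can reach, and internalisation will not meaningfully raise either value.

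We will plot the mean and spread of the three runs against log CD80-Ig concentration. Retention of about 80% versus 30% at the top dose will be read as ipilimumab withstanding CD80 challenge better than tremelimumab under these conditions.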